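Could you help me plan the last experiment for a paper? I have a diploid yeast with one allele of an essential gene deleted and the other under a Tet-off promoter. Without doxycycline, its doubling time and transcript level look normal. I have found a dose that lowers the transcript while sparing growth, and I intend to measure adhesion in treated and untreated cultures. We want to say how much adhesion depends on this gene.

Include two more strains: the wild-type parent, and your strain with the gene reintegrated under its own promoter and terminator. Having lost an allele and native regulation, your untreated cells may already adhere poorly, whatever their growth and transcript suggest. Doxycycline would then reveal only the remaining loss.

Assay all three together, with and without drug. Report untreated over wild type, treated over untreated, and their product, the total effect, correcting for any drug effect on the parent. An untreated deficit that reintegration repairs counts toward the gene's role.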